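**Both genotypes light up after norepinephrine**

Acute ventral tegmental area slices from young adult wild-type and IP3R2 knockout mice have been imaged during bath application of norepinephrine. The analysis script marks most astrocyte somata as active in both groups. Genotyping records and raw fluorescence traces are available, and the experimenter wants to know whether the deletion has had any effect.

Compare the height, area and shape of the responses, after confirming in the raw traces that wild types really respond to the drug. That confirmation matters because wild-type results conflict between labs for unknown reasons.

An active-or-inactive label treats weak and strong responses alike. Although this deletion largely silences somata elsewhere, here they can still release stored calcium. Activity alone therefore implies neither a genotyping error nor an ineffective deletion.

1. Outline somata without reference to their activity.
2. Convert traces to (F − F0)/F0, holding F0 at its pre-drug value so that sustained signals survive.
3. Find when the whole field climbs two standard deviations above its baseline mean.
4. Measure each soma's maximum and area over the following minute, and express knockout values relative to wild type.

With 10 μM norepinephrine, look for tall oscillations giving way to a steady elevation with about a third of the height and half the area. These proportions are not widely confirmed, so measure them on your rig.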